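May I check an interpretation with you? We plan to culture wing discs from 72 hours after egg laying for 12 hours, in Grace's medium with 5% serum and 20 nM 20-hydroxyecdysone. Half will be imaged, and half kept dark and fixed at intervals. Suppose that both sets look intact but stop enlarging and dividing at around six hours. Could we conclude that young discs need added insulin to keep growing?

Phototoxicity would be most people's first objection, but it couldn't explain the same arrest in discs kept dark.

Your inference is that tissue which stops outside the body must be missing something the body supplies. But the body also takes things away. Once that service ends, an inhibitor can halt growth without visible damage, and the result looks just like a shortage.

Larvae secrete deaminases that clear extracellular adenosine, which can inhibit fly cell proliferation. Losing that clearance is probably one reason why young discs struggle in a medium developed mainly for older ones. Your result would therefore not establish an insulin requirement, or an intrinsic limit. You could end up claiming a hormone dependence for discs that can keep growing without the added hormone.

Test adenosine deaminase (ADA) first. Divide sibling discs at dissection between vehicle and 8.3 ng/ml ADA, made by adding 41.5 µl of a fresh 10 µg/ml dilution to 50 ml of medium. Note the specific activity, since preparations vary, and score volume growth and mitoses after hour six. The reported benefit is qualitative, so I can't promise a rescue. Longer growth with ADA would show that the plateau depended on the medium, though it wouldn't prove that adenosine caused it. Don't add methoprene, which reportedly did not help such discs. If ADA makes no difference, then examine insulin signalling, along with oxygen supply and compression.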